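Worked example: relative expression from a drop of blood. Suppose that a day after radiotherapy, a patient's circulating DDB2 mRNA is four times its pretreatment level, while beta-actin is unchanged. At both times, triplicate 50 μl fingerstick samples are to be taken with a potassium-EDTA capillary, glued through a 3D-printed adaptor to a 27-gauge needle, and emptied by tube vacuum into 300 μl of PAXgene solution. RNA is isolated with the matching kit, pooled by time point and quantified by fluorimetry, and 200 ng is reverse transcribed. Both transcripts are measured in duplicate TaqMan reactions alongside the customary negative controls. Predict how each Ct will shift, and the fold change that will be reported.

Let's follow the RNA from finger to plate. Each 50 μl sample meets six volumes of PAXgene solution, more than the roughly 2.8 volumes in a standard tube, so we have ample reagent to lyse the cells and stabilize their transcripts.

Could EDTA from the capillary tie up the magnesium our enzymes need? It would have to reach the reactions at something near millimolar concentration. It starts at only a few millimolar in the blood, and we dilute it sevenfold, pellet the RNA and wash it on silica, so carryover is negligible.

Will we have enough RNA? Pooling gives us 150 μl of blood per time point. At a rough 2 to 5 μg per ml, we recover 300 to 750 ng. A low white cell count could narrow that margin, but fluorimetry would show a shortfall before we commit 200 ng.

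With equal inputs and near doubling per cycle, four times the template crosses threshold two cycles earlier. We therefore expect the DDB2 Ct to fall by about 2, the beta-actin Ct to stay put, and the negative controls to show no meaningful amplification. That gives a ΔΔCt of about −2 and a reported increase of about fourfold.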